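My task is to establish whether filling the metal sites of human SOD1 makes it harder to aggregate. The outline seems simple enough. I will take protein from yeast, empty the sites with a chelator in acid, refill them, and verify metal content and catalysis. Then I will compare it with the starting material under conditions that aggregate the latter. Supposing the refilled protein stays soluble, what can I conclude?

I could conclude that the preparation resists aggregation, but not yet why. Fuller metal sites might be responsible. However, emptying and refilling SOD1 also takes away most of its free cysteine labeling, and good catalysis with a full metal count would never alert me. Whether that change blocks aggregation is unsettled, so I need to separate the two experimentally.

I will record occupancy and maleimide-PEG labeling for the starting, emptied and refilled samples. Then I will empty some refilled protein again by extensive dialysis in 10 mM EDTA and 0.1 M sodium acetate, pH 3.8. After checking metal removal and relabeling, I will return it to exactly the conditions it resisted. Protein emptied only once will be my positive control.

If it now aggregates, the metals were protecting it, and I will confine that statement to modified SOD1 unless the labeling comes back as well. If it stays soluble while the control aggregates, I will set the preparation aside as durably changed and continue with the starting material, quoting its metal content.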